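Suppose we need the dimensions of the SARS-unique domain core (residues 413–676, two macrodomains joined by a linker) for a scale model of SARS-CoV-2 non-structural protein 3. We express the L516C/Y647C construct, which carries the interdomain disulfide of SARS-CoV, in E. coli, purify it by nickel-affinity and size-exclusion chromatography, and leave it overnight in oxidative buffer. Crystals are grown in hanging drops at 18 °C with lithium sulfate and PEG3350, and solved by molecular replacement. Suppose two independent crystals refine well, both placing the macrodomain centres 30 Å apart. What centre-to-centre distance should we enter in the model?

Enter 30 Å only if you label it as a compact, disulfide-locked arrangement. These crystals cannot establish the spacing in natural SARS-CoV-2 protein, so I would build the two macrodomains as rigid pieces joined by a flexible connector.

The question is whether the engineered bond affects the quantity you want. If you needed only each domain's size and shape, it would hardly matter, since two substitutions are unlikely to change either fold much. But this bond joins one domain to the other, holding the alpha carbons of residues 516 and 647 within roughly 7 Å. Together with the linker, it largely determines the distance you are measuring. The wild type has leucine and tyrosine there, and no such tether.

For 30 Å to carry over, the domains would have to stay packed in much the same way without the bond. That is possible, and the related SARS-CoV protein makes it a plausible pose, but it does not tell you how often the untethered protein adopts it. A domain of about 130 residues is roughly 30 Å across, so yours are essentially touching. They have little room to move closer, whereas the linker could let them swing apart. Any error is therefore likely to be an underestimate, possibly by several ångströms or more.

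Agreement between two crystals shows that the measurement is reproducible. Both contain the same tether, however, so they would agree whether or not the wild type is mobile.

If the model needs a native value, collect small-angle X-ray scattering data on wild-type residues 413–676 and the oxidized mutant, ideally with in-line size exclusion. If both curves fit the crystal structure, 30 Å is a reasonable entry. If the wild type is more extended, fit an ensemble using your two domain structures and enter the resulting range.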